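An enzymologist would naturally suppose that replacing an enzyme's stalk with a flexible chain of equal residue count changes only the sequence. In one Golgi enzyme, that replacement lowers activity, yet a chain about half as long works well. The longer version possibly misfolds, and tested alone it makes the sequence seem necessary.

Or take yeast. Delete the adhesion gene FLO11, and colonies turn smooth while many genes change expression. Make them just as smooth by deleting CIS3, and few change. The FLO11 deletion possibly disturbs feedback signalling too. The mechanisms differ, but each experiment carries an unintended second change.

Try this one.

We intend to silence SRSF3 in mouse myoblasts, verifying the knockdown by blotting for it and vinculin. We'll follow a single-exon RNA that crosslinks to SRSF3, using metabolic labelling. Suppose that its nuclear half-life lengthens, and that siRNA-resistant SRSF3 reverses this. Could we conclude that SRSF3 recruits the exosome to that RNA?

Notice that the claim concerns one activity, while the intervention eliminates a whole molecule. Cellular functions lean on shared equipment, so others may collapse alongside it. Recruitment is our stalk sequence or colony shape, and a general failure of decay would be our second change, making recruitment look more necessary than it is. Rescue won't separate them, since restoring the protein can repair both.

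Here is what you couldn't deduce. In HeLa cells, silencing SRSF3 also lowers the exosome adaptor NEXT, so even an RNA that it binds may survive through loss of machinery. For myoblasts, we must check. Put the NEXT proteins RBM7, ZCCHC8 and MTR4 on the blot, and measure a known substrate, such as a promoter upstream transcript. If those proteins fall or go unmeasured, say only that SRSF3 promotes turnover, possibly by maintaining NEXT.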